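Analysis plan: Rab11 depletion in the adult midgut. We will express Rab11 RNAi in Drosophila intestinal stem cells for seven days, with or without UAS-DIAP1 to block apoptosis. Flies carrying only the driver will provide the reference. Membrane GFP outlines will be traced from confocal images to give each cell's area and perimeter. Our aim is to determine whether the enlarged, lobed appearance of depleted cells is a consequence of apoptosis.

We will first add an age-matched group expressing only DIAP1, because DIAP1 can enlarge these cells by itself. Only enlargement beyond that group's will count as support for an apoptosis-independent effect; similar enlargement will be reported as inconclusive.

Since bigger cells are more convoluted regardless of genotype, pooled shape scores could also mislead. We will therefore compare form factor (4π × area/perimeter²) within a shared area range, using gut medians. RNAi plus DIAP1 will be tested against DIAP1 alone for persistence and against RNAi alone for rescue, with unadjusted results alongside.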